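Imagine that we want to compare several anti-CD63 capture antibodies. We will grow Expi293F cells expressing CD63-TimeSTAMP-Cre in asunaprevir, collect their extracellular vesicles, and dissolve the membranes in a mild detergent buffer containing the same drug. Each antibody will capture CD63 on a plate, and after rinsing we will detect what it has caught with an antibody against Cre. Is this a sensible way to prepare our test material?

You may remember that asunaprevir spoils these vesicles for anyone who needs soluble Cre. It blocks the linker during production, and the cargo then stays attached through washing and days of warming.

But look at where our signal comes from. One antibody holds CD63 and the other detects Cre, so with the membrane gone, the two must be joined. Any released Cre would go down the sink with the rinse. We therefore produce in 3 µM asunaprevir, keep it in the lysis buffer, and compare our antibodies as planned.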